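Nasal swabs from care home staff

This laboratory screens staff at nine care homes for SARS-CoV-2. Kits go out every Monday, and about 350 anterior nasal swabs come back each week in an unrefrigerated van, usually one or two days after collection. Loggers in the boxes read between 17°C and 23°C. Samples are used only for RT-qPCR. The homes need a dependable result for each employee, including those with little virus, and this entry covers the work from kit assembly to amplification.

Put proteinase K into the tubes before the kits leave the building. Waiting until they return leaves nasal RNases active in the van and forces staff to open infectious samples.

1. Dispense 20 µL of 20 mg/mL proteinase K and 980 µL of nuclease-free water per tube, giving 0.4 mg/mL. Plain water is enough to keep the enzyme active, and additives may shorten its life. Avoid Hanks-based medium, in which RNA can be lost despite the enzyme.
2. Mark a two-week expiry on each batch. Room temperature or 4°C is suitable, but longer storage needs validation.
3. Have staff put the swab straight into the liquid after sampling, and process it within three days. RNA should hold for that long, probably because the protease digests RNases.
4. Heat the capped tube at 37°C for 30 minutes to digest, then at 75°C for 30 minutes to inactivate. Nothing needs adding, so the cap stays on. Maintain infectious precautions until inactivation is validated with our tubes and heater.
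5. Purify the RNA, because this gives the best sensitivity. If extraction is skipped, the liquid can make up about two-thirds of the reaction, but expect Cq values two to three cycles later. First confirm that no active protease remains to attack the reaction enzymes.
6. Check shelf life by digesting BSA for an hour with stored and fresh enzyme. The 66 kDa gel band should vanish. Include dilutions, which expose partial activity loss.
7. Check transport by spiking fresh and aged tubes with intact virus at two levels, one near the detection limit. Test with and without pooled nasal fluid, since clean virus can conceal degradation. Extract after zero, one and three days at the worst van temperature, beside a commercial stabilizer reference. At ideal efficiency, fold loss is 2^ΔCq.
8. Validate with paired patient swabs before reporting. The evidence is slim, any sensitivity gain over later enzyme addition is unmeasured, and hot or longer journeys are untested. Never use these tubes for culture or antigen tests.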